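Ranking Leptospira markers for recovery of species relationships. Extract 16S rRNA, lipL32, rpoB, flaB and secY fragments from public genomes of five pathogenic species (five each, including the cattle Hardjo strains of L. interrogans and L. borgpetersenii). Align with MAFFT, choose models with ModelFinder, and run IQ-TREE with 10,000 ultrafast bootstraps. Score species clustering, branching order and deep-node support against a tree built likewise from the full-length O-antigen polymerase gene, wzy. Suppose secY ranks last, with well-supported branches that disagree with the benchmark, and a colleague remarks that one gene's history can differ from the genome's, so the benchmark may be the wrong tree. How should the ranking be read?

Your colleague's point applies to any single gene, so what matters is whether wzy has a particular reason to depart from the species tree. It does. It lies in the rfb locus, which builds the O-antigen, largely determines serovar and is exchanged between Leptospira species. Your panel contains the classic example: the Hardjo strains of L. interrogans and L. borgpetersenii have very similar rfb loci despite belonging to well-separated species.

The wzy tree is therefore likely to join the Hardjo strains across the species boundary, and may group other strains by antigen type too. That is enough to affect all your criteria, because it breaks up species clusters and distorts the deep branches. L. interrogans should lie near L. kirschneri, well away from L. borgpetersenii. A marker that correctly separates the Hardjo strains will be penalised, while a weakly informative one such as 16S rRNA may look better simply because it contradicts little. Bootstrapping cannot help, since a transferred gene can support its own history very strongly.

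Could secY itself be misleading? It can recombine, so an occasional misplaced strain is possible. But it is a core housekeeping gene that generally separates these species well, and it would take extensive transfer to make it a worse guide than an O-antigen gene.

I would read the ranking as agreement with O-antigen gene history, and would not use it to choose a species marker. Last place for secY most likely reflects a faulty benchmark, and it could be among your best markers. Check whether the Hardjo strains pair up in wzy but return to their own species in secY. Then build a core-genome tree from the same 25 genomes, excluding the rfb region, confirm species by average nucleotide identity, and rescore all five markers.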